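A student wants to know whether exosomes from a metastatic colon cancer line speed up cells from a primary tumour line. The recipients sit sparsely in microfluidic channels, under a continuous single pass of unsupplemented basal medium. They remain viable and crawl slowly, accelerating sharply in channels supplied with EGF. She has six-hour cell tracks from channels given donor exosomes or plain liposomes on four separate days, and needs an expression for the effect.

Write mean speed as v = f(s + g + x), where s is stimulation from the recipients' own exosomes, g comes from growth factors, and x comes from added exosomes. As a working model, let f rise and then level off.

Simple addition measures f(s + g + x) − f(s + g). If s + g already reaches the plateau, this difference is near zero even for active exosomes. That is the risk with spheroids standing in rich medium, where one would lower s with a tolerated dose of GW4869 and test whether donor exosomes restore movement.

In these channels, unsupplemented medium makes g negligible, while sparse seeding and flow to waste keep s small. The response to EGF confirms that the cells have room to accelerate. The difference therefore reduces to approximately f(x) − f(0), which is the effect she wants, and no inhibitor is needed.

For each day, calculate d = mean speed with exosomes − mean speed with liposomes. Report the mean of the four differences with a confidence interval, treating days as the replicates.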